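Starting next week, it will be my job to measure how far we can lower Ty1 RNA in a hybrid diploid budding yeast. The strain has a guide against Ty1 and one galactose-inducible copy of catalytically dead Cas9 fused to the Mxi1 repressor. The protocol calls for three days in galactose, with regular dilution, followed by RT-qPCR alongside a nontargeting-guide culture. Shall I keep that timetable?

A Ty1 guide and days of galactose remind me of what happens with the active nuclease. In hybrid diploid budding yeast with one inducible CAS9 copy, prolonged cutting at Ty1 kills nearly all cells, and the survivors have mostly lost CAS9. They end up with about as many genome alterations as cells given a few hours of induction. If I were shuffling chromosomes, I would use a short pulse for that reason.

My protein is catalytically dead, however. It binds its targets and brings a repressor to them without cutting the DNA. There is no Cas9 cleavage for cells to escape, either during induction or beforehand. I am also measuring repression, which needs the protein to be present when I harvest. Moving the cells to glucose after a few hours would turn off the repressor I am trying to study.

The timetable stays. I'll grow both cultures in galactose for three days, dilute them as written, harvest at matched densities and run the RT-qPCR.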